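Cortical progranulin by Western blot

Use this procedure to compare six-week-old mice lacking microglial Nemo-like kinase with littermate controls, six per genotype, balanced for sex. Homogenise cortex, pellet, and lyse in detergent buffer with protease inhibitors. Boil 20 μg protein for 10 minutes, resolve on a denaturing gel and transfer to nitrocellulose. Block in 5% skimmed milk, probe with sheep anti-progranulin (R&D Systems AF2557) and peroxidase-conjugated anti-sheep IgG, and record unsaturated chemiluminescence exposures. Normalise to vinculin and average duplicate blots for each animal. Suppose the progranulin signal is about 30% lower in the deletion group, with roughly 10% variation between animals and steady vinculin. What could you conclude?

Let's trace progranulin from the cortex to the band. Neurons and microglia make it, and it is either secreted or sent to lysosomes, where it is cut into granulins. When we homogenise and pellet, some extracellular protein, along with any released from broken organelles, may stay in the supernatant. Could that loss create our difference? With equal starting amounts, recovery would have to be consistently 30% worse in one genotype. Identical handling makes that unlikely, although our measurement does favour the cell-associated pool.

Next, detergent releases the protein from its compartments, while inhibitors and boiling limit further cleavage. Granulins already formed in the animal run well below the full-length band, so we leave them out of our number. Transfer losses should affect both groups alike, and steady vinculin with unsaturated exposures supports a fair comparison.

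At detection, could we be counting another protein? AF2557 is an established antibody against mouse progranulin, and we expect the glycosylated protein at roughly 70 to 90 kDa. An impostor would have to run there, supply much of the signal and itself fall with the deletion. A constant cross-reacting band would instead make us underestimate the decrease. Progranulin-null lysate would confirm the band's identity, but nothing here suggests that it is wrong.

Finally, with 10% variation and six animals per group, the standard error of the difference is roughly six percentage points, so our effect is about five times that.

We can conclude that losing microglial Nemo-like kinase lowers full-length progranulin in these cortical extracts by about 30% at six weeks. The blot does not tell us which cells have less, or whether the cause is reduced synthesis, altered secretion, or faster uptake and breakdown.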